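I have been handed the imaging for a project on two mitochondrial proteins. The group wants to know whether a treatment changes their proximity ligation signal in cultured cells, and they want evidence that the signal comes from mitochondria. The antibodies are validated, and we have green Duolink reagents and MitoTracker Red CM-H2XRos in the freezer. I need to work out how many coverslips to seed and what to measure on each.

If I rushed and stained everything, my spots per cell could come out too low, and the treatment effect could be distorted too. This MitoTracker can cost me spots. Since its uptake depends on membrane potential, I cannot assume treated and control cells would lose the same share. My counts therefore have to come from cells that never met the dye.

For every condition in every independent experiment, I will seed one set to count and another to localize. My negative controls stay dye-free as well. I will omit a primary antibody and, if I can get them, include cells lacking one target.

Only the localization set gets MitoTracker, live, at 500 nM for 30 minutes. Both sets then go into 4% paraformaldehyde and 0.1% Triton X-100. I will carry them side by side through blocking, overnight primaries, PLUS and MINUS probes, ligation and amplification, and mount them with DAPI.

For counting, I need stacks through entire cells. I will make maximum projections, pick one threshold from the negative controls, and divide total spots by nuclei. For location, I will inspect single planes of the stained cells, because projecting can invent overlap. Those cells stay out of my totals.

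More mitochondria could also mean more spots, so I will measure mitochondrial volume per cell in the stained set. If potential differs, I will use area from immunofluorescence on extra coverslips. Should content change, I will also report mean dye-free spots per cell over mean content per cell.

What if someone wants both readouts from one cell? I would first image stained and unstained coverslips identically in each condition and calculate loss as 1 − (stained spots per cell / unstained spots per cell). I would combine readouts only if that loss were small beside our effect and similar throughout. A TOMM20 counterstain would need the same test.

The evidence is limited, with no known size or cause, and I should not assume it extends to lower doses, other dyes or other detection reagents.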